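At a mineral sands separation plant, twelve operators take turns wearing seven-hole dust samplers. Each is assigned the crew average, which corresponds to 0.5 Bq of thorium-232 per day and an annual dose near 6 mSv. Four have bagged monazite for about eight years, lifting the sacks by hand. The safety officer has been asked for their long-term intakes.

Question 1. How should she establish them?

Check the four baggers by urine or lung measurement before accepting the crew figure, which could be severalfold low. An intake of 0.5 Bq/day predicts roughly 0.1 mBq/day in urine, well within reach of ICP-MS. The predicted lung burden, around 10 Bq, is borderline for counting.

Question 2. How does a urine result become an intake?

Average several 24-hour collections and subtract the dietary background found in unexposed people. Divide by the excretion that current ICRP models predict for 1 Bq/day, using each bagger's service, Type S absorption, nose breathing and the measured particle size. If the net result were 0.3 mBq/day and the prediction 0.2, intake would be 1.5 Bq/day. Vary the dissolution and breathing assumptions, and compare with air estimates for the same eight years.

Question 3. What should she verify in the air estimate?

Seven-hole heads can miss half or more of dust at 10 µm and above, so she should measure particle size and validate the sampler. She should also correct alpha self-absorption, sample the baggers individually, and use 1.7 m³/h for heavy lifting instead of 1.2.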